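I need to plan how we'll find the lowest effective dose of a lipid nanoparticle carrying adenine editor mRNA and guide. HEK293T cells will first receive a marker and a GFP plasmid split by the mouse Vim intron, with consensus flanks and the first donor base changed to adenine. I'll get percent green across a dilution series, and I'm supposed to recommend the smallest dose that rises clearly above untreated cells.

Cells carrying this plasmid are green without editing, since the Vim donor with consensus flanks tolerates any one change to its two bases. My untreated baseline would be high, and it could hide the low-dose responses I'm meant to find.

So I'll keep the editable adenine and change the second base as well. One edit will then produce a single mutant that fluoresces, with no need for full repair.

Darkness isn't established for every double mutant, so I'll clone several, with their expected edited products. I'll add likely bystander products, because an edit in the neighboring exon can erase the signal. Each goes into triplicate wells with marker and no editor, beside parent and marker-only controls. On day three I'll compare percent positive and intensity, and keep a pair with a background-level off state and a strong on state.

I'll run the dilution series on that double mutant and recommend the lowest dose that reproducibly exceeds its untreated baseline.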